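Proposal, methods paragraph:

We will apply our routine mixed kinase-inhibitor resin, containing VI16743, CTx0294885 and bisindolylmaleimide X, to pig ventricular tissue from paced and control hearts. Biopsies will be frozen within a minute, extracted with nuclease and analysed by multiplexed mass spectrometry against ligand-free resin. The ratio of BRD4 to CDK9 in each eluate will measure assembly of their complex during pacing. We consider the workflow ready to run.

Colleague's review:

Degradation during tissue collection is what most reviewers would query, and your rapid freezing answers it.

I am less comfortable with using the amount of one protein on a resin as a measure of its attachment to another. This works only if the resin has no hold on the first protein. Inhibitors can occupy sites well outside the family they were made for, and when they do, free protein is collected and counted as complexed.

Your ratio could thus overstate assembly, and a simple rise in BRD4 abundance could pass for recruitment to CDK9. Finding CDK9 in the eluate offers no reassurance, as a broad-spectrum resin captures it regardless.

All three of your ligands enrich BRD2, BRD3 and BRD4 together, VI16743 more strongly than the other two. They probably engage the bromodomains, which a compound can do without looking like acetyl-lysine. Whether this holds in pig heart needs a pilot, so I wouldn't commit the biopsies yet.

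Using spare tissue, measure all three proteins in input and eluate, and treat them as putative direct binders until competition says otherwise. Run one dose series with a BET bromodomain inhibitor and another with a selective CDK9 inhibitor. If BRD4 leaves in the first and remains as CDK9 leaves in the second, drop the ratio. Keep it if BRD4 tracks CDK9 in the second series, particularly if BRD2 and BRD3 are present but unenriched.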